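Electrode recordings from isolated chick retina are meant to capture its normal responses to light. Yet corners on the cut piece tend to launch a wave of depolarisation that can silence the whole preparation, probably because of slight mechanical injury. Experimenters therefore cut rounded pieces.

Ribosome-stalling drugs are meant to hold proteins on ribosomes for a proximity assay. Harsh treatment can instead reduce a regulatory protein's signal, probably because the cell shuts down the start of translation. Brief, mild treatment preserves it.

In each case, living material answers the preparation, and a real function looks weak or absent.

Consider a case from vascular biology.

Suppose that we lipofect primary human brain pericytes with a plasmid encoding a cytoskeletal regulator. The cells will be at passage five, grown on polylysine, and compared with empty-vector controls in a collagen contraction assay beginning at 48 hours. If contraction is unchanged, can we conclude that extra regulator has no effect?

Introducing DNA, like cutting or drugging, gives cells something to react against before the measurement starts. In primary endothelial and smooth muscle cells, plasmid expression appears restricted by innate DNA sensing as well as delivery. If pericytes behave likewise, they may make too little regulator to alter contraction, giving a false negative. For pericytes this is a suspicion that needs testing.

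A corner can be avoided, but the DNA is essential, so the remedy is to interrupt the response. In endothelial cells, the TBK1/IKKε inhibitor MRT67307 at 5 µM raises expression four- to fivefold. Titrate it from zero to 5 µM in pericytes, at 2.5 and 5 µg DNA per million cells. Add it with the complexes, replenish it when rinsing at 4 hours, and remove it at 24. If this pathway is limiting, a 48-hour blot should show a gain. Then test contraction at the lowest adequate doses, treating empty-vector controls identically.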